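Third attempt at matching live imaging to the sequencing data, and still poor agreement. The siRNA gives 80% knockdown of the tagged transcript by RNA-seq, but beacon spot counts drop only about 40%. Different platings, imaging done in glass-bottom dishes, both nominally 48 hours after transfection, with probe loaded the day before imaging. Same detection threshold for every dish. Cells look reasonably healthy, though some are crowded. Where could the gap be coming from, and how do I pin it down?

My best bet is a floor of false spots. If half the spots in your control cells are background, a true 80% knockdown reads as exactly 40%. These are the causes I'd consider, likeliest first:

- Degraded or trapped beacon can form puncta after a day in cells, regardless of target, and by then many real transcripts can go unlabeled. Load cells lacking the tag and count them identically. Subtract that floor from both groups, and try less probe and imaging 30 minutes to 5 hours after loading.
- Knockdown may really be weaker in the imaging dishes, since density and surface affect transfection. Run RT-qPCR on cells from those dishes, and seed so they are about 50 to 70% confluent at imaging.
- Spots may merge in high-expressing controls, which undercounts them and shrinks the apparent drop. Check whether counts plateau as total spot intensity rises, and if so, estimate copy number using single-spot brightness.
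- The two assays may count different RNA. Nuclear transcripts largely escape siRNA, and tag-containing fragments can persist after cleavage while being underrepresented in sequencing. Score nucleus and cytoplasm separately, and compare read coverage across the transcript.
- The probe may protect the RNA, particularly if it binds near the siRNA site. In some lines, a day with 2′-O-methyl beacons on a long 3′-UTR array also raises target levels, mainly above about 1 µM at electroporation, though that would only explain your gap if the siRNA group gained proportionally more. Compare knockdown with and without beacon, and if they differ, load later and try 0.4 to 0.8 µM.

For the next attempt, do one transfection each of control and targeting siRNA, then split both into glass-bottom dishes, with and without beacon. Include beacon-loaded untagged cells. At 48 hours, image and immediately lyse those same dishes for qPCR, keeping a duplicate set fixed.

If qPCR shows 80% in the imaged dishes, the gap lies in what you are counting. If it shows 40% only with beacon, the probe or loading is interfering, and if it shows 40% in both, the culture or transfection is responsible. Should it remain unclear, run smFISH against the coding region on the fixed set.

Before any of that, plot your existing counts per cell. A subpopulation at control levels, especially in crowded areas, suggests patchy transfection.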